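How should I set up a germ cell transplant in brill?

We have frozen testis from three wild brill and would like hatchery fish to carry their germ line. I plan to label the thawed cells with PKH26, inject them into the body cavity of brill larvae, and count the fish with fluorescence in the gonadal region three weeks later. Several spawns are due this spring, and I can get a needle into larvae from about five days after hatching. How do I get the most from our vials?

Most people would start with the smallest larvae they can inject, reasoning that immature immunity favours the graft. However, the cells also have to enter the gonad, which may accept them only briefly. In another flatfish, Senegalese sole, the time to inject is the onset of metamorphosis. Roughly a quarter of recipients then incorporate cells, against about a tenth or fewer earlier or later.

That evidence is thin and may not carry over to brill, so find your own window before opening the valuable vials.

1. Using replaceable donor cells, inject larvae before metamorphosis, at first eye migration, late in metamorphosis and after settlement. Go by anatomy, since the sole's timing of ten days at 22 °C is specific to that fish.
2. Repeat across several spawns with a constant dose, keeping uninjected siblings for each stage.
3. After three weeks, divide larvae with gonadal label by larvae examined. Record survival separately, and check the siblings for background deaths and autofluorescence.

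Spend the wild males' cells on whichever stage performs best. Donor gamete production will need its own confirmation later.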